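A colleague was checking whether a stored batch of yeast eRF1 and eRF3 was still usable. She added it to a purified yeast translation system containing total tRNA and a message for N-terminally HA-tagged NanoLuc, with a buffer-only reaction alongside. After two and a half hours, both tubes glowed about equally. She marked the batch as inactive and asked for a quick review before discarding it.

Keep the batch, because fully active factors could give this result. With nothing competing for the stop codon, a mismatched tRNA has hours in which to decode it. The ribosome can then continue and make a longer luciferase that may glow just as well.

The better question is whether the batch restores protein of the correct length. Find the next in-frame stop and the end of the message, allowing 0.11 kDa per extra codon. Thirty codons would add about 3.3 kDa, so choose a gel accordingly. Blot both reactions for HA, with and without RNase A treatment, beside a reaction missing an elongation factor as a reference for failed synthesis. Examine the full height of each lane.

If the buffer reaction contains larger bands that survive RNase, and the stored factors replace them with the normal band, the batch supports termination. Bands that collapse after digestion indicate attached tRNA instead.

This explanation comes from a human system, and other laboratories do not consistently see the effect. Run a trusted batch alongside to learn whether it applies in yeast.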